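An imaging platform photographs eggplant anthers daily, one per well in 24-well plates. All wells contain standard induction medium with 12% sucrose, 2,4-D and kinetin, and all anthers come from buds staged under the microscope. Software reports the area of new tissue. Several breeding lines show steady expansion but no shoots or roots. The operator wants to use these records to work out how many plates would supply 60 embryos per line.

Tissue area adds together two outcomes, callus and embryos. Only the second contributes to the target, so define y as normal embryos divided by anthers plated. The anthers required are then N = 60/y.

Staging supplies microspores capable of responding, but genotype and medium together influence whether callus or embryos develop. Each y therefore belongs to one line on one medium. When that pairing yields only callus, y is near zero and N becomes impractically large. Adding plates leaves y unchanged, and records from a single medium cannot show that a line is incapable.

The factor to vary is thus the medium. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, on which callusing lines can give direct embryos within a month. Assign three replicates of 15 anthers per line to each recipe. Incubate for eight days in darkness at 35 °C, then at 25 °C with light. Classify the images by structure and calculate N from the better yield. This check matters because the recipe's support is limited to one family.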